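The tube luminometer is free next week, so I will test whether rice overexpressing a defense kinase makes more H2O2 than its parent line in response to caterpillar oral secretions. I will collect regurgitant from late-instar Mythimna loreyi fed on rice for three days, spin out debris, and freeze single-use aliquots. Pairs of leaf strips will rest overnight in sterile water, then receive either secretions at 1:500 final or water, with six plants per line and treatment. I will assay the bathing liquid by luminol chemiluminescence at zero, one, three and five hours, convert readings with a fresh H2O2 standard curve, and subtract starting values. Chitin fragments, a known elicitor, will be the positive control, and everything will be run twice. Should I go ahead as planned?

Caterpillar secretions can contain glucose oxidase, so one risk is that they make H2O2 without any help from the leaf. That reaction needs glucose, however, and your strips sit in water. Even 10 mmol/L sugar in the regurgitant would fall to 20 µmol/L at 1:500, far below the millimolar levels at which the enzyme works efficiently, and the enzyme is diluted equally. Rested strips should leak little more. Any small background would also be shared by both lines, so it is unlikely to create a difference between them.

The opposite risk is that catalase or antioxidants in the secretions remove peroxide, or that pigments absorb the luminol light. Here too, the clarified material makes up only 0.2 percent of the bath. But is that little compared with what you are measuring? The peroxide may reach only micromolar levels, and a millimolar antioxidant would still be micromolar after dilution. It could therefore compete in the light reaction and push both lines down to background. Chitin would not expose this, because those tubes contain no regurgitant, and you might wrongly conclude that rice ignores the secretions.

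Reasoning shows only that this is possible. Limited experimental evidence on Mythimna loreyi indicates that its crude secretions do dim luminol at 1:500, sometimes enough to erase the response of leaf strips. Small molecules appear responsible, while useful elicitor activity stays with the large ones.

Change the preparation before using your luminometer week. Dialyze the supernatant in cold water at a 3.5 kDa cut-off, keep what stays inside, and use it at 1:100, accepting that small elicitors may be lost. Confirm without leaves that a 2 µmol/L peroxide spike adds as much signal there as in water. I am reasonably sure this will make your comparison interpretable.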